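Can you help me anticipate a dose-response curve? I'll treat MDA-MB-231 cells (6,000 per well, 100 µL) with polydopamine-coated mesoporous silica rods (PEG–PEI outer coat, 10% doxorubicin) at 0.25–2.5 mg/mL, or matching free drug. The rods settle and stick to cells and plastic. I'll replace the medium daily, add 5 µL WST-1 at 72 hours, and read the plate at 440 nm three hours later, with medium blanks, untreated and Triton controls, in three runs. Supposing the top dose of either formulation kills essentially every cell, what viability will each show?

Your reader will count anything that attenuates 440 nm light as living cells, so consider what remains in the wells. The top dose puts 250 µg of rods in each, and because they stick, medium changes will leave much of it behind. Polydopamine absorbs strongly there, silica scatters, and polydopamine's catechols may also reduce WST-1 directly. Even a modest retained fraction could add several tenths of an absorbance unit, against an untreated signal of roughly one to two. Neither medium blanks nor rod-free Triton wells subtract this.

Doxorubicin also absorbs at 440 nm, and the matching dose is 250 µg/mL. Drug-free medium changes should remove nearly all the free drug, although replenishing it would leave substantial background in those wells too.

Assuming you dose once, expect free doxorubicin to read near 0%, like Triton, while the rods show substantial false viability, plausibly tens of percent or even above 100%. Their curve may flatten or turn upward despite complete killing, with the exact height depending on retention.

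Transfer the developed supernatant, spin out any rods and read it in a clean plate. Subtract identically handled cell-free rod wells at each dose to cover direct dye reduction, and confirm killing by imaging or regrowth.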